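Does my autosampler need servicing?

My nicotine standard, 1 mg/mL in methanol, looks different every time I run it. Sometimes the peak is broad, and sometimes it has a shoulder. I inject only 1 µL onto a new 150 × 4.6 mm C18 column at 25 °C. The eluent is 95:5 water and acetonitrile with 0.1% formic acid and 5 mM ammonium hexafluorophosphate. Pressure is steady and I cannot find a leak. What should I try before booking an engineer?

When dilute hexafluorophosphate is what holds nicotine on C18, even a tiny methanolic injection can make the peak erratic. The familiar assumption that 1 µL is too small to matter fails here, so your autosampler may be fine. The plug might upset the local counterion equilibrium, but the explanation is unsettled.

Prepare the same nicotine concentration in your eluent and make about six 1 µL injections from each vial. Overlay each set, because an area table can hide changing shapes. If only the methanol set misbehaves, the diluent is responsible. If both do, vary the volume while holding nicotine mass constant to help separate injection effects from overload, and then consider hardware.

For routine work, keep the eluent as diluent and bring the aqueous salt concentration up to 20 mM. Nicotine will emerge later, which you can offset with a warmer column or slightly more acetonitrile. If you are tied to your present solutions, halve the injection to 0.5 µL. These limits are not established across column brands, so repeat the overlay under your final conditions.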